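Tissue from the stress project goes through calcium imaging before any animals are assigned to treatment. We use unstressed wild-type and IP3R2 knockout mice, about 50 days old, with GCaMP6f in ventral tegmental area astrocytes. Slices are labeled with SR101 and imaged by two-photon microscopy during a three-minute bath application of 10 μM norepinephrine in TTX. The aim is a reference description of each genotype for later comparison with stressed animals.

1. Choose expressing, SR101-positive somata at 820 nm, then record at 920 nm. Fluorescence at 820 nm is calcium-independent, so selection will not favor active cells.
2. Establish the wild-type response before reading any knockout. Almost all somata may respond, but results conflict between labs, even at higher doses, and the cause is unknown. If ours stay flat, test hippocampal astrocytes as a positive control.
3. Compute (F − F0)/F0 with F0 fixed before the drug. A moving baseline can subtract away sustained signals.
4. Analyze one minute from when the whole field exceeds its baseline mean by two standard deviations. Activity fades afterward.
5. Make maximum amplitude, area and trace shape the main results. The great majority of knockout somata may pass a responder threshold of four standard deviations while reaching only about a third of wild-type height.
6. Skip peak frequency in knockouts, because a low plateau can replace the large, separable oscillations.
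7. Overlay our two genotypes before adopting these expectations. The knockout description rests on little evidence and may not fit our preparation.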